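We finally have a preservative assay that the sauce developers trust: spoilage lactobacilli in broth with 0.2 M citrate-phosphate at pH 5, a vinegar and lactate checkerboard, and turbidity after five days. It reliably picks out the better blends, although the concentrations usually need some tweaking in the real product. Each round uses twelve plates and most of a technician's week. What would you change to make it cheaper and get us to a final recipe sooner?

I'd shrink the broth screen and move the final concentration setting into the sauce. The assay already ranks blends well, so the likely savings lie in fewer wells and fewer rounds of tweaking.

1. Mine your existing checkerboards for the growth boundary, then test only about 12–16 combinations around it, in triplicate. Keep a reference blend, preservative-free controls and blanks. That should fit on two to four plates, depending on how many strains you run.
2. Check the broth against the product. Citrate-phosphate at 0.2 M adds its own osmotic and chelating effects, and many lactobacilli metabolize citrate. It also holds pH at 5, whereas vinegar may lower the pH of the sauce. That matters because about 36% of acetic acid is in the active, undissociated form at pH 5, against 85% at pH 4. Strong buffer can also make acids look more potent, possibly through ionic strength, even when controls grow normally in it. That may not apply to your strains, so test two blends at a few doses with 0, 10, 50 and 200 mM buffer, all set to pH 5. Compare each with its preservative-free control at the same buffer level, and measure final pH, since drift also changes inhibition. Run one bridging comparison with broth matched to the sauce's pH, salt and sugar, using the weakest buffer that holds pH within about 0.3 units, and switch only if it predicts the product better.
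3. Cut the handling by preparing blends in deep-well master blocks, dispensing with a multichannel pipette and using frozen, single-use inocula of checked count. Seal plates well and read once at the end.
4. See whether day three gives the same ranking as day five. If so, use it to eliminate failures early, but hold promising blends longer, because weak acids often just delay growth.
5. Take the best two or three blends straight into sauce at about 0.75, 1 and 1.25 times the predicted dose. Inoculate with a cocktail of your spoilage isolates at around 1,000 CFU/g, and follow pH and counts on MRS agar. Have the developers taste uninoculated portions first, so you don't test recipes they would reject.

Express doses as undissociated acid in the water phase, and compare past broth results with the final recipes. A consistent offset could give you a correction that saves a whole round. If the offset varies between sauces, screen directly in small tubs of each base instead.

Confirm the chosen recipe with a challenge test over its full shelf life, including yeasts and molds if they also spoil the product.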